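Reciprocal pull-downs are meant to establish membership of a protein complex: capture either protein, and its partner should follow. Real membrane partners often come down in only one direction, perhaps because tags are buried or subunits separate. Making a typical behaviour compulsory thus removes genuine cases.

**Exercise.**

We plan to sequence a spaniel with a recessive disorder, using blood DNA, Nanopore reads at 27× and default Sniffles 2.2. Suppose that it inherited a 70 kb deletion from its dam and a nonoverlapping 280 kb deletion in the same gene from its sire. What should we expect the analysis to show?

**Solution.** Both regions should have about half the normal depth, but two calls aren't assured. The counterpart of reciprocal recovery is the requirement that deletions over 50 kb have a central-to-flanking depth ratio below about 0.66. Uneven coverage can lift a true 0.5 past that ceiling, making an affected dog look like a carrier.

In human data, defaults can call one deletion correctly and miss the larger one opposite it. Suspect the same in dogs, and regard a lone call as an undetermined genotype. To check, plot binned depth over the gene and a few megabases on each side, then rerun with `--long-del-coverage 1.5`. Any recovered deletion should match the depth drop and have junction reads. Inspect that plot for raised depth too, because large gains can remain uncalled despite tuning and realignment.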